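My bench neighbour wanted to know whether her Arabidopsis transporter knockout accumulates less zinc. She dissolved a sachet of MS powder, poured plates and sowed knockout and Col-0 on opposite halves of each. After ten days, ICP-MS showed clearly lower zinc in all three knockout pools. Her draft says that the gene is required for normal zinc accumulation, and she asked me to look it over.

The claim needs a control for the powder. Some commercial MS contains citrate, which is absent from the standard recipe and can depress iron and separate genotypes in zinc. Split plates cannot correct for something each genotype responds to differently.

She should mix MS from individual salts, add 0, 50 or 100 µM citrate at pH 5.7, and grow both lines on these beside the sachet medium. Evidence for this effect comes from one mutant, so she must compare her own knockout-to-Col-0 ratios. A deficit that requires citrate should be reported as conditional.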